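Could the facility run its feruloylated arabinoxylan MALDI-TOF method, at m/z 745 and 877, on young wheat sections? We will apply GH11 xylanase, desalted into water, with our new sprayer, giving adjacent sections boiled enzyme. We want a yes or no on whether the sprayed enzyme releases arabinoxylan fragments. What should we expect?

Signal suppression by enzyme buffer is the usual concern, but your desalting deals with that. More interesting is that a mass window collects everything falling inside it, inflating the apparent amount of the named compound. Similarly, a 40 Hz brain response to sound can read high, possibly because another response's harmonic shares its frequency.

In young wheat, M+2 isotopes of abundant acetylated fragments fill these windows, so measuring ferulate requires adding acetylxylan esterase. But an overlap misleads only if its contributors imply different answers. Both of yours are arabinoxylan fragments released by xylanase, and either one means yes.

If the enzyme is working, expect both peaks to stand above the boiled control. Send the sections with xylanase alone, and we'll run the method unchanged.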